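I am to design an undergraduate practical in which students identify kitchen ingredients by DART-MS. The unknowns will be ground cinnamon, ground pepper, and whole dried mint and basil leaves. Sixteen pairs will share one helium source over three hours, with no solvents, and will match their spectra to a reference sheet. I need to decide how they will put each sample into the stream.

Many light, dry samples will take turns in one hot draught leading into one inlet. Whatever is blown loose can accumulate there and add itself to everything afterwards. Later pairs could see their classmates' ingredients and report mixtures that I never gave them.

The ground spices are the obvious offenders, and it is tempting to allow forceps for the herbs. But bare dried leaves can scorch and shed as well, so everything will go inside paper, which stops solids and passes desorbed compounds. Gloved students will fold a 7 cm filter disc in half twice, load the tip, and clamp the cone shut with its tip on the gas axis. I will start with 20 mg of powder at 200 °C and 10 mg of leaf at 350 °C, each for 30 s, and have every pair run an empty cone first.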